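About 400 micrometres into an anaesthetised adult rat's sensory cortex, slow brain waves flip polarity. In a two-week-old, you must go roughly twice as deep. The layers are equally thick, but the currents that set the flip are immature. A landmark carries the hidden properties of whatever it was measured in, so it makes pups seem more adult than they are.

Now take that thought to a cloning bench.

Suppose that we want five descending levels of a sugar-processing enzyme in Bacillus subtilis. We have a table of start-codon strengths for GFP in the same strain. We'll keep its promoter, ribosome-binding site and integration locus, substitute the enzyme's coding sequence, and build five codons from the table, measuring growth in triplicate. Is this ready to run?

GFP is our adult and the enzyme our pup. The matching upstream DNA reassures us, as matching layers did, but initiation probably also depends on RNA folding and nearby starts within the gene. We could credit the enzyme with GFP's ladder and plot growth in the wrong order.

In E. coli, start-codon strengths can move severalfold and swap ranks between genes. In Bacillus that's a suspicion, which measuring enzyme from a few variants would test. And whereas the pup's landmark moves predictably downward, codons can move either way. So change the plan. Randomize the enzyme's three start bases, assay about 100 colonies beside the parent, and choose five by measured level. Then sequence, rebuild and retest them.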